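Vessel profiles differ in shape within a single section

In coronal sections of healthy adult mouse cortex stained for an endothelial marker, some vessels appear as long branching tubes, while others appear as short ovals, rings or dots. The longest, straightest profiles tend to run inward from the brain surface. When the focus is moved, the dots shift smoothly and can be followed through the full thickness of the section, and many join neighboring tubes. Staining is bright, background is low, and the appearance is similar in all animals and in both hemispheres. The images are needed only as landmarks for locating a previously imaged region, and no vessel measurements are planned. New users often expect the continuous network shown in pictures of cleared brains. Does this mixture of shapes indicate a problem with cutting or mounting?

No, this is how a normal three-dimensional vascular network looks in a section. Vessels lying in the plane appear as tubes, oblique ones as ovals, and those crossing it as rings or dots. The long, straight profiles are penetrating arterioles and ascending venules. Being able to follow the dots through focus into neighboring tubes confirms that the network is intact. Cleared brains look more continuous because the pictures show a much greater depth.

No change to cutting or mounting is needed. To relocate the region, take a low-magnification overview and match the penetrating vessels first, then distinctive branch points. A maximum projection of a short z-stack makes these easier to recognize. If the earlier images were taken from above, remember that penetrating vessels will have appeared there as dots.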